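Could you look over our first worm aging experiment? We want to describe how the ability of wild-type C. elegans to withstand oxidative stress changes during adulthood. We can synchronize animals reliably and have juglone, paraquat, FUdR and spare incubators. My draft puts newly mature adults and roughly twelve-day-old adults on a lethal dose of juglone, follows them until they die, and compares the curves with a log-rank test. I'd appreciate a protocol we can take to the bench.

The most valuable change is to add ages between your two groups. Resistance can increase before it decreases. On acute juglone, day 3 may do best, day 12 worse and day 1 worst, so your draft could suggest that aging is protective.

1. Write a prediction for each assay. Use that juglone order tentatively, with a schematic time axis. For 37°C on plates, anoxia or osmotic stress, expect early adults to beat old ones.
2. Pilot days 1, 3, 5, 8 and 12. The juglone reversal rests on limited evidence, and labs differ on whether resistance rises after day 1. Measure decline from your own peak, and simplify to day 3 versus old only if the peak falls there. Log hours since the final molt, because resistance can improve by day 2.
3. Stagger synchronization so that every age meets one fresh batch of 240 µM juglone plates together. Count survivors hourly in at least three biological replicates of twenty worms per age.
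4. In parallel, run heat and 2–4 mM paraquat, scoring paraquat daily. It may also peak on day 3, without the marked day 1 weakness.
5. Apply 25 µM FUdR from adulthood so that internal hatching does not selectively kill reproductive animals. Repeat the early juglone and heat comparisons without it, since FUdR can improve heat survival and conceal an early drop.
6. Compare the age rankings. Treat a reversal unique to juglone as assay-specific, and rerun surprises before proposing a cause. Pumping counts and dye permeability can help assess exposure.

Keep both exposure and protection open as explanations. Young adults eat faster, but greater juglone uptake has not been tested. Meanwhile, resistance in liquid can keep growing to about day 6 at 42°C and day 10 in 7% tert-butyl hydroperoxide. That peroxide gain persists when feeding is impaired and requires SKN-1 and autophagy, which points to real defenses.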